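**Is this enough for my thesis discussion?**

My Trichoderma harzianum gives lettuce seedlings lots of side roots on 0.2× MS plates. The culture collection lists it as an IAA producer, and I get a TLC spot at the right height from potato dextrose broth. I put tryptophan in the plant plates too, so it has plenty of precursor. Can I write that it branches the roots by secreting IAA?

**Best answer:** Not yet. Known producers can branch roots on dilute MS while yielding no detectable IAA in that medium, even with abundant precursor. Grow yours in liquid plate medium and broth side by side, each with and without 10 mM tryptophan, and extract the filtrates. Other metabolites co-migrate with IAA, so demand a spot that also matches the standard's stained colour and intensifies with tryptophan, plus an extract that activates DR5::GUS seedlings. If only broth passes, write that production on your plates is unsupported, although trace or root-induced IAA remains possible.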